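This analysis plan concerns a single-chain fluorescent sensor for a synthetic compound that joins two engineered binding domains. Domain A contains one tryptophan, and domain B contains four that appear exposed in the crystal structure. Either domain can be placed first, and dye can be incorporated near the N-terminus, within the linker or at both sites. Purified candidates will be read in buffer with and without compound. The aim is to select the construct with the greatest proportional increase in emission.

The primary candidate will carry one N-terminal ATTO520, followed by domain B and then domain A. Tryptophan quenches through close contact, so an arbitrary order could leave little quenching for binding to relieve. We will not label both sites by default, as is done for some antibody sensors, because two dyes may stay quenched in the bound state and reduce the response. These choices rest on a single other domain pair, so the reverse order will serve as a comparator.

At matched sensor concentrations, we will measure fluorescence without compound (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden), alongside solvent controls. Candidates will be ranked by Fsat/F0. The ratio Fden/F0 estimates only the ceiling and will not be reported as the expected response.

A ceiling near one will prompt a change of dye or dye position. A high ceiling with a small released fraction, (Fsat − F0)/(Fden − F0), will prompt work on release, with no added quenchers. The selected construct must show saturable binding in a titration fitted with a four-parameter logistic curve.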